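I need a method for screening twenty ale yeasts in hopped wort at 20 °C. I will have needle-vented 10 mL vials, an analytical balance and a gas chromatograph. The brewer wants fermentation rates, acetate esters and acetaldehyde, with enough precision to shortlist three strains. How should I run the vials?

So little liquid behind an open vent is easily aerated. Keeping it moving could prolong oxygen exposure, unevenly across a rack, in a process that should soon become anaerobic.

For these beers, I suspect that would mean fewer esters, perhaps more acetaldehyde, and a shortlist owing something to chance.

Wine yeast in the same vials repeats best in 5 mL left undisturbed. Shaking adds variability, probably via oxygen. It usually lowers acetic acid at 5 mL, yet at 3 mL can make both acetic acid and acetaldehyde excessive behind unremarkable mean CO2 curves. Labs don't all agree, and wort may behave differently.

I'll therefore make static 5 mL my starting candidate and test it against shaken 5 mL, with four strains in six replicates. Before adopting it, I'll require full attenuation, beer-like volatiles and the smaller coefficients of variation.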